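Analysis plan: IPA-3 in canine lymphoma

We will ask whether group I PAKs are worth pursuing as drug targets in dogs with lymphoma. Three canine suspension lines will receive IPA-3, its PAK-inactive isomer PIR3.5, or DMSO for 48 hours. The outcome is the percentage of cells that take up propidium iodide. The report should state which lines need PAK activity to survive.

Control qualification comes first and is decided separately for each line. PIR3.5 can kill far more cells than IPA-3, as it does in human HL-60, so treating it automatically as background could hide a real response. That evidence is limited, and we cannot predict canine responses from it.

Both compounds will be compared with DMSO at 5, 10 and 20 μM for 48 hours, at one fixed density. PIR3.5 values near DMSO will count against shared redox toxicity, without proving specificity. Substantial PIR3.5 killing will be reported, but neither subtracted nor taken as evidence that IPA-3 acts off-target.

Before calling a line resistant, we will check whether it accumulates less drug. Unstained cells will be read by flow cytometry after one hour (405 nm excitation, 450 nm emission). Relative IPA-3 concentration equals treated minus untreated mean fluorescence, divided by cell diameter cubed.

We will call killing PAK-dependent only if an unrelated inhibitor or genetic depletion reproduces it while lowering phospho-PAK about as much as IPA-3 does at two hours.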